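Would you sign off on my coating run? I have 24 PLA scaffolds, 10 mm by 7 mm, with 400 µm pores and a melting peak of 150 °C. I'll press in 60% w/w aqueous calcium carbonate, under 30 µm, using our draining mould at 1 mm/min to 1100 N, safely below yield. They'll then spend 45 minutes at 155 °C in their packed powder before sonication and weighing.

Heating past the melting peak alarms most people, but you're keeping the powder in place, and well-packed powder supports the struts.

My concern is the pairing of a very gradual push with a container that releases liquid. Solids travel only while there's enough fluid to carry them, and if it has minutes to seep away, they can be stranded at the entrance.

In your mould, a 5 mm stroke would last five minutes, probably enough to dewater the carbonate before much gets in. Expect 24 poorly coated scaffolds, each with a reassuring force record.

I'll sign once you raise the speed to 100–200 mm/min. It's speed that decides whether this slurry infiltrates at a given load, however roomy the pores look. Set 150 mm/min, hold it until 1100 N, and stop there. Measure the actual peak on a spare, and if it runs high, bring the cutoff down while leaving the crosshead at 150 mm/min.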